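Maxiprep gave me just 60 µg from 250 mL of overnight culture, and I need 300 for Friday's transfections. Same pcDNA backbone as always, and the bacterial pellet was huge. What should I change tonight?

My best bet is that you overloaded the prep. Too many cells make alkaline lysis incomplete, and much of the plasmid leaves with the debris. A pcDNA plasmid should give roughly 500 µg or more from a maxiprep, so use fewer cells per prep or more lysis buffer.

Tonight, set up two 150 mL cultures in plain LB with fresh ampicillin or, better, carbenicillin at 100 µg/mL. Inoculate from a fresh colony or a same-day starter diluted 1:500, and shake in 1 L flasks at 37 °C for 14 to 16 hours. Avoid TB and 2xYT, which can easily exceed the kit's capacity.

Tomorrow, weigh the pellets, expecting around 0.5 g each, and use one column per culture. If they exceed the kit's limit, scale up the resuspension, lysis and neutralization buffers together. Warm the lysis buffer if its SDS has precipitated, resuspend until no clumps remain, and lyse for no more than five minutes.

Miniprep 1 to 2 mL of each culture first, because this checks the next likeliest cause, plasmid loss after the ampicillin runs out. Around 3 to 5 µg per mL of culture means you have plenty. Under about 1 µg per mL points to the culture, and you should restart from a fresh transformant. Retransform tonight so that plate is ready if you need it.

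The other possibility is losing the nearly invisible isopropanol pellet. Mark the tube, spin at 15,000 g or more for 30 minutes, and keep the supernatant. Save a little cleared lysate and eluate too. If the yield is low again, precipitate these and run a gel: little plasmid in the lysate despite a good miniprep means poor lysis, while plenty in the eluate means you lost it afterward.

If your existing 60 µg looks clean, you only need another 240. Pool the preps before transfecting so every condition gets the same DNA.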